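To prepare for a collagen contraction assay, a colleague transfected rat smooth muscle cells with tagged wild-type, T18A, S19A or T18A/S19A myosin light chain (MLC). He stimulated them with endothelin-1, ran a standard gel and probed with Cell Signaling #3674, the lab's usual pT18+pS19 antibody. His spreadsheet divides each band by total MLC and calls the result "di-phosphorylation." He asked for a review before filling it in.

The column heading is unsafe for S19A. Kinases such as Rho-kinase can still modify its T18, and #3674 detects that singly phosphorylated mutant on a membrane. He should be ready for bands from both wild type and S19A, with nothing from T18A or T18A/S19A. His standard gel stacks all the phosphorylated forms together, so normalization cannot correct the mistake.

Good experience with the antibody offers little protection, as it can appear fully di-phospho-specific on native MLC and in fixed cells. Each mutant and application needs its own validation.

He should repeat the separation using 10% acrylamide, 30 μM Phos-tag and 60 μM MnCl2, adding unstimulated and vector controls. The gels need 30 minutes in transfer buffer containing 2 mM EDTA and 15 minutes in plain buffer before transfer. Total-MLC probing reveals zero, one and two phosphates in ascending order, and a parallel #3674 blot should place S19A at one. The spreadsheet should then use total-MLC densities: top band ÷ (bottom + middle + top).

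These expectations derive from pig endothelium. In his muscle cells, weak T18 phosphorylation could leave S19A undetected.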